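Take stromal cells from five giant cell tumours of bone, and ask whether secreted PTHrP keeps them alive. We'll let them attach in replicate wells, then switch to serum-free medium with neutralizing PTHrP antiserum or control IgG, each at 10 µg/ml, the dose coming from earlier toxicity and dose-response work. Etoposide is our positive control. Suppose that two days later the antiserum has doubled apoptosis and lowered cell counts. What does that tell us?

Antibody neutralization was worked out on fairly uniform cultures that secrete an accessible factor, respond to it and survive the test medium. Your cells fit reasonably well, since giant cell tumour stromal cells make PTHrP and can express its receptor, and serum-free medium removes competing survival signals.

The property I would question is uniformity, because the tumour also contains monocytes and osteoclast-like giant cells. If many remained, you could be counting their deaths, or seeing an indirect effect through them. However, they are largely lost over the first few passages while the stromal cells expand. In ordinary passaged cultures, they should be too scarce to explain both the increased apoptosis and the lower counts.

I would also consider whether the antiserum brings something that purified IgG lacks, such as complement or preservative. If 10 µg/ml refers to its IgG content, that is roughly a thousandfold dilution of serum, which leaves too little complement for appreciable killing, particularly with a secreted target. Any preservative is also heavily diluted, and your earlier toxicity work makes it a less likely explanation, though it is worth checking the formulation. Serum withdrawal itself will cause some apoptosis, but both arms share that stress.

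I would take the result as good evidence that secreted PTHrP supports the survival of these stromal cells in serum-free culture, most likely through an autocrine or paracrine loop. The increased apoptosis shows that cell death contributes to the lower counts, although slower proliferation may contribute too, and etoposide confirms that your assay detects apoptosis. It doesn't show that every cell requires PTHrP, or that the dependence is as strong within a tumour. Reversing the effect by preabsorbing the antiserum with its peptide, or reproducing it with PTHrP knockdown, would be the natural confirmation.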